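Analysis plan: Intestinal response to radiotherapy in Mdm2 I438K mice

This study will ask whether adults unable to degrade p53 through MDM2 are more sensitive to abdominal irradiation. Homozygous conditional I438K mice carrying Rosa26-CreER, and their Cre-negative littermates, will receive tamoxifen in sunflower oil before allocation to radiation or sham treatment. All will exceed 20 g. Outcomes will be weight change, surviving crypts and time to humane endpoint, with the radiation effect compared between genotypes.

The comparison requires mutants with intact intestines at baseline. Intraperitoneal induction causes gut damage and endpoint weight loss in these mice without any irradiation, mimicking our outcomes. Identically injected littermates cannot correct for this, because the injury needs the induced mutation. Equal subcutaneous doses achieve efficient recombination with essentially normal gut histology.

Any similar line added later that sickens after intraperitoneal induction will undergo a route comparison before being classed as lethal. All arms of this study will be induced subcutaneously, with 3 mg on day 1 followed by 2 mg per day on days 2–4.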